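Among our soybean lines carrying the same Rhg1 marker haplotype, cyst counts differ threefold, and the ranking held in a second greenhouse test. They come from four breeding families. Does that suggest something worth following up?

Yes, a repeatable threefold difference is worth pursuing, though known explanations should be checked first. The likeliest is another resistance locus segregating in your families. Rhg4 is the first candidate, especially with Peking-type rhg1-a, which depends heavily on it, followed by GmSNAP11 on chromosome 11. The other main possibility is that your markers hide differences at Rhg1 itself, where both repeat copy number and allele type affect resistance.

Start by plotting the existing counts by family and checking each pedigree's resistance source. Differences among siblings sharing one Rhg1 donor favor other loci, while differences mainly between families fit either explanation. Then run assays distinguishing rhg1-a from rhg1-b, type the other two loci, and measure copy number by qPCR or digital PCR. Williams 82, Peking and PI 88788 make good standards, with one, three and about nine copies.

Measure every line, ideally from the seed lot you tested. Tandem arrays can change size while flanking markers stay the same, so even siblings could differ, though that may be uncommon. Test cyst counts against copy number within each combination of Rhg1 type and Rhg4 genotype, since dosage may matter in only some backgrounds.

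Express counts as a female index against your susceptible check, because 3 versus 9 matters much less for breeding than 15 versus 45. Check also that low counts don't simply reflect small roots.

If known genotypes explain the spread, you have better selection markers. Otherwise, cross high and low lines matched at those loci, including Rhg1 copy number, and map in about 150 to 200 progeny lines, using the same HG-typed nematode population.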